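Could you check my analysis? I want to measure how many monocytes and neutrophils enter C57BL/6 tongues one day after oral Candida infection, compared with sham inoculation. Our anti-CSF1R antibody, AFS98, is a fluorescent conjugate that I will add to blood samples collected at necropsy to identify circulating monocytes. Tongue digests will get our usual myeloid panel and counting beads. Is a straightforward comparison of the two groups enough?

Your counts will reflect the cells present in each tongue at harvest. When mice receive AFS98 over the preceding four days, those counts need extra care, because blockade depletes Langerin⁺ dendritic cells in infected tongues without clearly lowering Langerin⁻ macrophage-like totals. Your antibody only meets blood in a tube, so it cannot deplete anything in the tongue.

The two groups are enough. Gate live CD45⁺ singlets, identify neutrophils as CD11b⁺Ly6G⁺ and monocytes as CD11b⁺Ly6G⁻Ly6C-high, convert events to cells per tongue with the beads, and compare infected with sham mice as planned.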